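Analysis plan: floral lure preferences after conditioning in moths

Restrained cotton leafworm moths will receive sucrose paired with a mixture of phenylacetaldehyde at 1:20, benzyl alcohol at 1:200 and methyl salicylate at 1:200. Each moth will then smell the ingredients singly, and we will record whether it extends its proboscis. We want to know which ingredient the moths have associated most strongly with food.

The primary comparison will use all three ingredients at 1:2000, tenfold below the weakest training concentration. At training strength, even a poorly learnt ingredient can trigger extension, so unequal memories could produce equal scores. Separate moths will confirm that each ingredient can be learnt and discriminated at 1:2000.

We will report response proportions, apply Cochran's Q, and compare each ingredient with the mixture by McNemar tests at 0.05/3. Because this dilution rests on limited honeybee evidence, we will pilot it, diluting further if every ingredient matches the mixture and less if all responses vanish.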